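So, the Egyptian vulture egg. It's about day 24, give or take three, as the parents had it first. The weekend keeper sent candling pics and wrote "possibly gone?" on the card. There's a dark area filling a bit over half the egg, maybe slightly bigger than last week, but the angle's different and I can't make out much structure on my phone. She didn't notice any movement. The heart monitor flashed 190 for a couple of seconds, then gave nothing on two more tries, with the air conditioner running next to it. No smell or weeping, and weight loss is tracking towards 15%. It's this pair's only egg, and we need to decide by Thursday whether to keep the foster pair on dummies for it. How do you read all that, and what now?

I'd treat it as alive, though unconfirmed, and keep the fosters on dummies. A dark area filling just over half the egg fits day 24 of about 42, when structure is getting hard to see and movement is easily missed, though decomposed yolk also casts a large shadow. The 190 is plausible, but vibration could explain both that and the blanks. Weight loss and lack of smell say little, as dead eggs lose water too.

Before Thursday, do one careful recheck:

- Use the monitor on a solid surface with the air conditioner off and the egg fresh from the incubator. Try three or four positions within five minutes. Run a supermarket egg too, to expose false readings.
- Candle in full darkness from the blunt end, holding still for 30 seconds. Check the air cell's border, which tends to stay sharp in life and blur as dead contents break down, and compare with the keeper's pictures on a large screen. Look for red vessels and movement too, though this blotched shell can hide both.
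- Pencil the shadow's edge and photograph it at an angle you can repeat.

A steady pulse or independent movement confirms life, and crisp vessels strongly support it. A sharp border is encouraging, though unproven in vultures. A blurred border with murky contents that slop into the air space as you gently tilt the egg suggests death, but have someone experienced repeat the check in three to four days.

If Thursday comes without an answer, keep the fosters sitting, since you can't readily restart them. Unless it smells or weeps, incubate the egg until about day 48 on your count.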